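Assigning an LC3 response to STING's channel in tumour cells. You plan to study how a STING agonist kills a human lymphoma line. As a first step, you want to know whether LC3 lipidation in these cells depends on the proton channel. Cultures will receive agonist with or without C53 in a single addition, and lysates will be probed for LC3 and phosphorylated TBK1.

A single addition may disrupt transport. In human fibroblasts and U2OS cells, it keeps STING from the Golgi even though TBK1 phosphorylation can continue. Most LC3 puncta form further along that route, so the stall could be enough to erase lipidation. Findings vary among laboratories, and in lymphoma cells this is something to anticipate and check at your dose.

First image STING with Golgin97 over 0–120 minutes of agonist treatment to find when it reaches the Golgi. As an inexpensive safeguard, add C53 at that point, before lipidation develops. Compare this schedule with agonist alone, C53 alone and the single addition, imaging each and blotting LC3 and phospho-TBK1 at two hours.

When lipidation disappears despite normal transport, interrupted proton flow is the leading explanation, ahead of a change in STING's shape or in its link to the lipidation machinery.

Carry a schedule into the cell-death experiments only after you have seen that it lets STING both arrive at the Golgi and depart.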